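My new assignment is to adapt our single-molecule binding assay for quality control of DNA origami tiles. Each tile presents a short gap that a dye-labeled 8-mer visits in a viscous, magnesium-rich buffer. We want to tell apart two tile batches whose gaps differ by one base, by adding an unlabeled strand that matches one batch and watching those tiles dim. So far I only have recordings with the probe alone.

Total binding signal is visit frequency multiplied by visit length, and a complementary strand can reduce both, even with no toehold. I therefore cannot read dimming simply as gaps being occupied. I will image each batch separately with no added strand and then with 100–600 nM, giving matched and mismatched series. Every condition needs its own dwell fit, event rate and localization count. I expect briefer visits on matching tiles and will use the dose giving the clearest localization contrast. Other groups' findings vary, so these fits must confirm that expectation.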